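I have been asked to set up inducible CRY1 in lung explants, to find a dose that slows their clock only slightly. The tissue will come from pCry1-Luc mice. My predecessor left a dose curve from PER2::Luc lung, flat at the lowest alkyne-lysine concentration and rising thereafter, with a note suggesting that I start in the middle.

Her curve was made with luciferase attached to PER2, which CRY1 binds, whereas my tissue has native PER2. In the suprachiasmatic nucleus, that switch of lines can roughly double the lengthening and reveal an effect at a seemingly inactive dose. The middle dose might therefore overshoot, and the lowest might be just what I need. The evidence is slim and may not extend to lung, so I must recalibrate. I will run vehicle and every dose in both lines with one virus batch, then choose from the pCry1-Luc curve.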